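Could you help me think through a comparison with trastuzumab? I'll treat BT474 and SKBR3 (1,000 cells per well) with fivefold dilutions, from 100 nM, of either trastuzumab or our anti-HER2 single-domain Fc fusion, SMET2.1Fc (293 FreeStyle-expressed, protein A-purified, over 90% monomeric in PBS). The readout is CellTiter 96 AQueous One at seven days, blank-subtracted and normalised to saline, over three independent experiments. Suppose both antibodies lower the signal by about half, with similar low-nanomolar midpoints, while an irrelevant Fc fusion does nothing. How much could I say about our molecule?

"Over 90% monomeric" leaves up to a tenth that could be aggregate, and multivalent material can cluster HER2. To account for a low-nanomolar midpoint, though, that fraction would have to act at roughly a few hundred picomolar or less, while the much more abundant bivalent monomer did little, and happen to match trastuzumab's midpoint and plateau in both lines. That is a strained explanation. Nonspecific toxicity is also implausible with at most roughly 1 µg/mL of aggregate at the top dose, and the inactive Fc fusion argues against a general effect of the format. I would attribute the activity to your molecule.

You could say that SMET2.1Fc inhibits the growth of two HER2-overexpressing breast cancer lines in vitro, with potency and maximal effect comparable to trastuzumab, reducing the viable-cell metabolic signal by about 50% at seven days. A partial plateau like that is typical of trastuzumab's largely cytostatic action, and with no immune effectors present, the effect is directly on the tumour cells. Report both midpoints and plateaus with confidence intervals across the three experiments.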